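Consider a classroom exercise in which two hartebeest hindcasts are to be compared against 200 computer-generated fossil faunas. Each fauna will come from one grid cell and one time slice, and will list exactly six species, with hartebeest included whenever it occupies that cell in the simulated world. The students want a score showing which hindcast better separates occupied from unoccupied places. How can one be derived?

Every fauna either contains hartebeest or lacks it, and every prediction, once thresholded on modern data, is suitable or unsuitable. Crossing these gives four counts: hits a, false alarms b, misses c and correct absences d.

Sensitivity is then a/(a + c), and specificity is d/(b + d). A model that guesses "suitable" with probability p has expected sensitivity p and specificity 1 − p, which sum to one. Skill beyond guessing is therefore the true skill statistic:

TSS = a/(a + c) + d/(b + d) − 1.

Real Holocene African faunas differ in richness, and their uncertain absences tempt analysts to discard the poorest. Doing so changes the four counts and lowers specificity and TSS for hartebeest, which is the reason for reporting a series of richness cutoffs there.

Here every fauna holds six species, so richness cannot vary with suitability, and any cutoff would keep all sites or none. Each also records true occupancy for a single cell and slice. Calculate TSS once on all 200 faunas and select the hindcast with the higher value.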